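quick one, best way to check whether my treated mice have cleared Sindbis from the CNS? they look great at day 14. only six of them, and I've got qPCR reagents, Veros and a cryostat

Plaque assay on your Veros, with RT-qPCR on the same tissue. Infectious Sindbis is usually cleared from the CNS by about day 7 or 8 in immunocompetent survivors, while RNA persists for months, so expect no plaques and a positive PCR.

Take serum, then perfuse well with PBS, especially if the treatment is an antibody. Split each brain down the midline, snap freezing one half and fixing the other in 4% paraformaldehyde before sucrose and OCT. Collect spinal cord separately, since it can clear at a different rate. Make cold 10% homogenates and put an aliquot straight into RNA lysis reagent. Clarify the rest, plate duplicates from neat through a few tenfold dilutions, and read at two to three days. Neat brain can damage monolayers, so include uninfected brain, plus virus stock or acute tissue as a positive.

The main trap is that antibody in the homogenate, including the mouse's own by now, can neutralise virus and give a false negative. Spike a countable amount of stock into treated and naive homogenates and compare recovery. If it is poor in the treated samples, put more weight on the RNA.

Run the qPCR with a standard curve and a host reference gene. Save the cryostat for mice with plaques or unexpectedly high RNA, where antigen staining can show which regions are involved. Negative sections sample too little to establish clearance.

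With only six, I'd take them all at one time point and report "no detectable infectious virus" with your detection limit. Untreated survivors may also be negative by day 14, so showing that treatment speeds clearance needs a comparison around days 3 to 7 next time. If your real concern is relapse, particularly in immunodeficient mice, hold these six until the treatment has washed out instead.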